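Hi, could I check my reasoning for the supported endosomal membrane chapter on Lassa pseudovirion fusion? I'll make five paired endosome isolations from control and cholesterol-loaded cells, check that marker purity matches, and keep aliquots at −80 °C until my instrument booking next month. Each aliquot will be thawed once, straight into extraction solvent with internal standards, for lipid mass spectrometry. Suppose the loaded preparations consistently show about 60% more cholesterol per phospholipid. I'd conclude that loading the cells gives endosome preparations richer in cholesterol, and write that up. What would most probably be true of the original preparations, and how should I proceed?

The first thing I'd consider is whether a month in the freezer could create the difference. Freezing and thawing can rupture endosomes and rearrange their membranes, which would matter for a fusion assay. Here, though, the whole aliquot goes into solvent, so its lipids are recovered whether or not the vesicles are intact. Cholesterol and the bulk phospholipids are stable enough at −80 °C over that period, and thawing into solvent leaves lipases little opportunity to act. Selective loss would have to be substantial to explain the result, since a 60% higher ratio would require nearly 40% of the phospholipid to vanish from the loaded samples alone.

Next, loading might change what you isolate, because cholesterol can alter organelle density and promote lipid droplets. Matching marker purity makes a major shift in composition less likely. Droplets mainly carry cholesteryl esters, which a standard lipid analysis distinguishes from free cholesterol. Residual loading reagent should largely be removed by washing and fractionation. Your claim is also about the preparations, so it doesn't depend on proving that every extra molecule sits in the endosomal limiting membrane.

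As for the measurement, internal standards account for extraction and ionization differences, normalizing to phospholipid handles unequal yields, and consistency across five pairs makes a single odd isolation an unlikely explanation.

None of these concerns looks large enough to change your reading. The original loaded preparations very probably contained about 60% more cholesterol per phospholipid than their controls. Go ahead with the storage and analysis as planned, and write up the conclusion as you have worded it, reporting the paired ratios and their confidence interval.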